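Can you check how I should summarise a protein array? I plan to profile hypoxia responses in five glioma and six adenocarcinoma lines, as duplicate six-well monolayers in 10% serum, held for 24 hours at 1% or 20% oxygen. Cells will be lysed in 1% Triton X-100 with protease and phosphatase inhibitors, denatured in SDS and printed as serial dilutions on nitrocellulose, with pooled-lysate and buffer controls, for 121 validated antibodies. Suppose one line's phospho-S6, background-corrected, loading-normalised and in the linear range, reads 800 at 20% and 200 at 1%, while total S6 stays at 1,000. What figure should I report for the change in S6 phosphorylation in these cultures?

The useful quantity is phospho-S6 relative to total S6, compared between oxygen conditions within the same line. Your readings are already background-corrected, loading-normalised and in the linear range, so you can take the ratios directly.

At 20% oxygen, the ratio is 800/1,000 = 0.8, and at 1% it is 200/1,000 = 0.2. Dividing the hypoxic value by the control gives 0.25. Because total S6 is unchanged, the fall reflects less phosphorylation of the same amount of protein, which fits the suppression of mTORC1 signalling expected in hypoxia. The two antibodies give different signals per molecule, so 0.8 and 0.2 are relative indices, and it is their ratio that you should quote.

Cells on plastic can respond differently from cells in spheroids or tumours, but that would matter only if you were claiming a value for three-dimensional growth. You are describing these cultures, and both oxygen conditions share the same format, so it does not alter the figure.

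Calculate the ratio for each duplicate well and show both values with the mean, treating the dilution spots as technical measurements of their well. For a heat map across the eleven lines, log2 ratios are convenient because they display increases and decreases symmetrically.

For this line, report a 75% decrease in S6 phosphorylation relative to total S6 after 24 hours at 1% versus 20% oxygen, which is a fold change of 0.25, or −2 on the log2 scale.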